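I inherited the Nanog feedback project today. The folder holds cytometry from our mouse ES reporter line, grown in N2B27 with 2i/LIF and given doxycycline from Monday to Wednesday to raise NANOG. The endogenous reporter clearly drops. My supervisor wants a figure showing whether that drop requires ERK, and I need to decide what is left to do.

Ordinarily I would call anything surviving 2i ERK-independent, but that assumes ERK stays off. CHIR99021 allows phospho-ERK back roughly 8 hours after feeding, even in uninduced wells, and these cultures ran for days.

So I need cells adapted to serum/LIF with just 1 µM PD0325901, which should keep it suppressed. I'll confirm induction and compare 1 − (induced/uninduced) there and in 2i. If repression disappears only with PD0325901 alone, my figure will argue dependence. Other groups' findings are inconsistent, so first I'll blot phospho-ERK across the full 48 hours in both media.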